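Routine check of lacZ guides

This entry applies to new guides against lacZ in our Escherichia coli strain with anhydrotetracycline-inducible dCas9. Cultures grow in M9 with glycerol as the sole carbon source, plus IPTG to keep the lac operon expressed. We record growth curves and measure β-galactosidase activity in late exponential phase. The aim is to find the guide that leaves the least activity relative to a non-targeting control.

Add anhydrotetracycline at inoculation, as usual. Postponing induction until early exponential phase is worth testing when the silenced gene is required to use the sole carbon source, as lacZ would be on lactose. There, cells with weak knockdown may take over as the culture leaves lag. These cultures grow on glycerol, which requires no LacZ, so weak knockdown brings no such advantage.

1. Dilute exponential precultures to the same low density in medium containing both inducers. This gives every guide an equal, long period of repression.
2. Include an induced non-targeting strain and cultures lacking anhydrotetracycline. These define full activity and reveal leaky repression, respectively.
3. Allow more than six doublings if the preculture contained IPTG. β-Galactosidase is stable, so any carried over must be diluted by growth.
4. Check that growth resembles the control. A marked slowdown on glycerol suggests toxicity or an off-target effect.
5. Harvest at matched density and rank guides by activity per OD. This prevents differences in biomass or growth phase from being read as repression.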